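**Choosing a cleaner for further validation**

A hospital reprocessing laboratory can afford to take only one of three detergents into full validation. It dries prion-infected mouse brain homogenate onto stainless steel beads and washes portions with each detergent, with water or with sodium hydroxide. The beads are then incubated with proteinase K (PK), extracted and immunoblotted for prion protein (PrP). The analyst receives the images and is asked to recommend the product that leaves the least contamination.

The recommendation depends on which bands count as residue. An analyst trained on homogenates may accept only the trimmed core at 19–30 kDa. However, PrP digested while dried on steel can persist, weakened, in its original pattern at 25–35 kDa. Disregarding that pattern could send an ineffective detergent forward, and could even make water appear to work. Surviving bands count against a cleaner whether or not they have shifted.

This scoring requires a controlled run, which should be repeated if any of the following elements is missing.

1. Prepare infected and uninfected beads with identical drying and washing, and retain both homogenates.
2. Incubate each material with and without PK, initially using 25 µg/mL for 30 minutes at 37°C with shaking.
3. Mix reducing sample buffer into the complete reaction and heat at 95°C for 10 minutes. Load equal bead equivalents of the supernatant under prion precautions, and detect with an antibody to the PrP core.
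4. Verify that both bead types carried readily visible PrP before cleaning or digestion.
5. Verify that PK empties the uninfected bead and homogenate lanes and shifts the infected homogenate. Titrate the enzyme if uninfected beads stay positive, since their clearance is what justifies calling other survivors resistant.
6. Confirm that water-treated infected beads retain PrP after PK. Compare each detergent with this reference and with sodium hydroxide across both size ranges.

A product leaving bands like those after water has shown little benefit. The best candidate leaves the least signal overall, although small differences on a qualitative blot cannot support a firm ranking. Products with blank lanes can be examined further by adding their beads to a real-time quaking-induced conversion assay, and loss of infectivity must ultimately be shown by bioassay.

Unshifted survival has been characterized under very few conditions. The water-treated beads reveal which pattern applies locally.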